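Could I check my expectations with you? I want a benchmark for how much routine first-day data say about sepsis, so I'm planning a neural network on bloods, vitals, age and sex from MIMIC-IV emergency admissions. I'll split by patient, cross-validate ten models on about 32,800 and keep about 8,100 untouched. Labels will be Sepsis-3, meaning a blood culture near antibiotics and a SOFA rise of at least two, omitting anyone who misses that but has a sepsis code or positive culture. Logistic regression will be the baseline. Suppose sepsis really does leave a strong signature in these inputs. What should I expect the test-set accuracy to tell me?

The label is what I notice first, because Sepsis-3, billing codes and positive cultures pick out overlapping but different patients. Could your accuracy be a quirk of that choice? For it to swing widely, many patients with distinctive physiology would have to change class under another definition. But you already omit the coded or culture-positive patients who miss Sepsis-3, so much of the disputed group is gone, and a strong physiological signature should be largely shared among the rest. Another definition could move the figure somewhat, but Sepsis-3 is the standard choice, and both models face the same labels. I'd keep it.

So, given a strong signature, I'd expect good test performance, close to your cross-validation average. With about 8,100 independent patients and an accuracy of, say, 85%, the 95% interval would be roughly 0.8 percentage points either way. That tells you how well first-day data, including the measurements that feed into SOFA, separate Sepsis-3 patients from those with no recorded evidence of sepsis in this hospital.

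Read the accuracy against what you'd get by always guessing the commoner class, and give sensitivity, specificity and AUROC alongside it, with the threshold fixed during cross-validation. Then compare the models on the same test patients. If logistic regression comes close, the signature is mostly additive, and if the network clearly wins, nonlinear effects or interactions carry extra information. Either result gives you your benchmark.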